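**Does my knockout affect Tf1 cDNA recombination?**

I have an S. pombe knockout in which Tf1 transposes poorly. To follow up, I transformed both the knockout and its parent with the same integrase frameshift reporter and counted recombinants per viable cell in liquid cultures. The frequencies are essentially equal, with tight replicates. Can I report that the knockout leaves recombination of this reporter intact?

**Best answer:** Integrase protein adds to cDNA recombination independently of its catalytic activity. That skews a comparison when a host mutant making integrase is judged against a frameshift control lacking it. You put the frameshift into both hosts, so neither gets the extra contribution, and the parent is the right reference.

So yes, go ahead. Divide the knockout's frequency by the parent's and report the ratio with its confidence interval. A narrow interval around one supports your statement that the knockout has no appreciable effect on recombination of this reporter.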